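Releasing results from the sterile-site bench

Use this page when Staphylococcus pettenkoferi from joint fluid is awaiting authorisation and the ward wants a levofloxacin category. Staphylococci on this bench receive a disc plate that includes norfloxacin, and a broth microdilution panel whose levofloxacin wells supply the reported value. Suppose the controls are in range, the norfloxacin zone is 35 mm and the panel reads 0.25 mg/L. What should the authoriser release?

The levofloxacin value here is already a measured minimum inhibitory concentration (MIC). Resistance in this species can be missed when the result is inferred from a passing norfloxacin zone, and this bench makes no such inference.

1. Take the panel's value as usual, because broth microdilution tests levofloxacin itself.
2. Apply the EUCAST limits, under which 0.25 mg/L falls in the increased-exposure range, above 0.001 up to 1 mg/L.
3. Release levofloxacin as "susceptible at increased exposure" with no further testing, since the MIC answers the ward's question.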